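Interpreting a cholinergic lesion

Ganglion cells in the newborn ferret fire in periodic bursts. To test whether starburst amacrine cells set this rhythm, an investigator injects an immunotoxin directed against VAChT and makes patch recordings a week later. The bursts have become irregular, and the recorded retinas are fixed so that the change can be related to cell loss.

Most investigators would first verify antibody staining and count starburst cells and their neighbors. Yet killing need not follow staining, and horizontal cells, in another layer, may be depleted just as severely. Evidence is limited, so test each preparation. Cut vertical sections, stain for calretinin alongside ChAT and Brn3a, and count horizontal cells separately at the inner nuclear layer's outer edge. Compare 1 − (treated density / control density) among classes. If horizontal cells are depleted or uncounted, attribute the irregular bursts to the treatment and leave the starburst role open.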